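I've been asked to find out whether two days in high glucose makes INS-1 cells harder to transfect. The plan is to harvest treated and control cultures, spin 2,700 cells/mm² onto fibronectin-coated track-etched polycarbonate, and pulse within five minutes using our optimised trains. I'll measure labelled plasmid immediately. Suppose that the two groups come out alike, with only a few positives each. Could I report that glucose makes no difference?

What am I taking for granted? I'm treating arrival on a surface as though it were attachment. Anything that has just been forced against a support may merely be resting there, and if the next step requires a snug fit, that shared weakness can drag every group down to the floor of the assay.

My cells would have five minutes at most to close over the pores. If they don't, treated and control samples will both be nearly blank, leaving no room to see a decrease. I could dismiss a real glucose effect.

I'd have guessed that fibronectin covered me, as it works for cells grown on membranes for hours. But in freshly spun INS-1 cells it delivers very little, like bare or PVP-coated polycarbonate, although the fibronectin evidence is thin. The material matters despite the spin, and the one known to help dramatically is alumina, probably because cells grip it early.

So I'll order membranes with about 12 nm of alumina, laid down by atomic layer deposition at 90 °C. I'll run control cells first at the same delay, and start the glucose comparison on those membranes only once uptake is high enough for a fall to be visible.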